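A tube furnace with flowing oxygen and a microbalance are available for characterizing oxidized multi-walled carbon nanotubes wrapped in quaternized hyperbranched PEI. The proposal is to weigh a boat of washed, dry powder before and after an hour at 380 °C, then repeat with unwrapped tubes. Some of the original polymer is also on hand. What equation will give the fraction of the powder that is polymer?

Start with what the weighings contain:

Loss = polymer removed + tube material removed + water released

Isolating the first term with a blank requires that tubes behave identically whether wrapped or bare, which the blank cannot demonstrate. On a 5 °C/min ramp in oxygen, these hybrids shed much more below 400 °C than the blank plus their nitrogen-derived polymer content, likely because the second term grows when the coating burns. That behavior is known for a ramp, but your fixed hold rests on the same assumption.

So balance nitrogen instead. Let f be the polymer mass fraction and N the nitrogen mass percentage. Each component of a washed, dry powder contributes in proportion to its mass:

N_wrapped = f × N_polymer + (1 − f) × N_tubes

Rearranging gives:

f = (N_wrapped − N_tubes)/(N_polymer − N_tubes)

Measure all three by elemental analysis, using the exact derivative applied, since quaternization and counterions change N_polymer. The result is an estimate whose accuracy for these materials isn't established. Report 100f as the estimated weight percentage, and keep the furnace loss as qualitative evidence of wrapping.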